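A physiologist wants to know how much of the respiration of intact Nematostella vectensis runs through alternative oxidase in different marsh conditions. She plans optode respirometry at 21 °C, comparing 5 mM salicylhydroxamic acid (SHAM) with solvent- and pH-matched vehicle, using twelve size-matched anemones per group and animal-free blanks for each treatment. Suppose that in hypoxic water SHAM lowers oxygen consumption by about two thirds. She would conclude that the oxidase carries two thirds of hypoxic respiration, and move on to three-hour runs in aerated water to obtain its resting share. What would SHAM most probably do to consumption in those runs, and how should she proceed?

The subtraction assumes that SHAM only stops alternative oxidase. Matched vehicle covers solvent and pH, while the blanks cover optode interference and oxidation of the drug in seawater. Neither covers its other actions in living tissue, and 5 mM is a large dose.

SHAM is a phenolic weak acid with a pKa near physiological pH, related to salicylate, so at this concentration it could partly uncouple mitochondria. It also chelates metals and can support oxygen-consuming peroxidase reactions, which would need the animal's enzymes and so be absent from blanks. An irritated anemone may also contract or secrete mucus, changing both demand and diffusion distance.

How would those effects depend on oxygen? In hypoxia, uptake is limited by supply, so extra demand would barely register, whereas contraction or toxicity could lower it considerably. The two thirds fall therefore need not all belong to the oxidase. In aerated water at rest, the oxidase probably carries little flux, and electrons denied that route can move to the cytochrome pathway. The true inhibitory signal should be small, while any uncoupling or stress has ample oxygen and three hours to show itself.

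My expectation is that SHAM will fail to lower consumption appreciably and will most probably raise it, giving a meaningless negative share, though results on such a rise differ between labs. I am only moderately sure of the rise, but much surer that the difference won't measure resting oxidase flux.

Before committing the full groups, she should run a small time-resolved SHAM dilution series at both oxygen levels, with and without cyanide, looking for a dose that removes cyanide-resistant respiration without stimulating uptake on its own. That would support an estimate of oxidase capacity, while the actual share would require oxygen isotope discrimination. Meanwhile, she should report the hypoxic result only as SHAM-sensitive respiration.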